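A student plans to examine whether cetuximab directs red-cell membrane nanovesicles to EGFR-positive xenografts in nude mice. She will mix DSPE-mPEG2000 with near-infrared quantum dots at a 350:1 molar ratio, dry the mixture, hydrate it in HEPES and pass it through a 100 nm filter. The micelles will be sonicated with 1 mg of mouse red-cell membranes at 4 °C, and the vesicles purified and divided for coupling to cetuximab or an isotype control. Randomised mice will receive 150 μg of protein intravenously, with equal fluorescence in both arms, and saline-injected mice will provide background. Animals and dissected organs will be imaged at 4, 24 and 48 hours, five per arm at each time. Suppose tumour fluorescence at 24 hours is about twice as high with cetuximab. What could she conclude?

I'll start with the label, since the camera sees quantum dots wherever they end up. DSPE-mPEG makes them dispersible, but it also forms long-circulating micelles that could survive purification and accumulate in tumours without any vesicle. Sonication may likewise leave PEG in the membranes and alter their surface. However, the batch is divided after these steps, so both arms inherit the same material. Free micelles would have to differ greatly between arms to create a twofold gap. Their methoxy ends are unreactive in ordinary coupling, so they would more probably add equal background and shrink the ratio.

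The antibody also does more than bind EGFR. Its Fc region and the coupling chemistry can change clearance, and therefore how much material reaches the tumour. A human IgG1 isotype at similar density shares those effects, and cetuximab does not appreciably bind mouse EGFR, so normal tissues offer no selective sink. Doubling the tumour signal through circulation alone would require a large difference in blood exposure, which I consider unlikely and which should show in the organ images. Equal injected fluorescence, saline background and dissected tumours cover the main optical concerns.

She could reasonably conclude that cetuximab roughly doubles the accumulation or retention of vesicle-associated label in these tumours at 24 hours, most likely through EGFR binding. The 4- and 48-hour groups will help distinguish earlier arrival from longer retention. The images alone would not establish that the vesicles remain intact or enter tumour cells.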